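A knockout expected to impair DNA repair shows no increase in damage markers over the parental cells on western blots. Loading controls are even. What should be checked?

First check whether the cells were challenged. Many repair knockouts look normal at baseline, and the defect appears as slower recovery from damage.

1. Run a recovery time course. Give both lines 2 to 5 Gy, or an hour of 10 µM etoposide followed by washout, and harvest untreated and at 1, 4, 8 and 24 hours. Match the agent to the pathway, such as olaparib for homologous recombination, mitomycin C for crosslink repair or UV for nucleotide excision repair.
2. Check that the blot works. Treated parental cells should give a strong signal. For γH2AX, lyse directly in SDS with sonication, since histones can be lost in the pellet, and use phosphatase inhibitors, a 15% gel and a 0.2 µm membrane.
3. Check that the marker suits the gene. Losing ATM or another signalling protein can reduce phosphorylation despite unrepaired damage. Losing an enzyme that cuts at lesions may too, since uncut lesions leave the backbone intact. In proliferating mouse T cells, Apex1 loss can lower γH2AX while abasic sites accumulate. This is unsettled and may not hold in your cells, so for such genes measure lesions directly, using an aldehyde-reactive probe for abasic sites.
4. Confirm the knockout by sequencing and protein detection, since in-frame or truncated products can retain function. Test a second, early-passage clone in case of adaptation.
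5. Compare cell cycle profiles, because slower growth lowers replication-associated signal.

If the blots remain flat, count γH2AX or 53BP1 foci and test clonogenic survival. Hypersensitivity that is rescued by restoring the gene demonstrates a defect even when bulk markers do not change.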